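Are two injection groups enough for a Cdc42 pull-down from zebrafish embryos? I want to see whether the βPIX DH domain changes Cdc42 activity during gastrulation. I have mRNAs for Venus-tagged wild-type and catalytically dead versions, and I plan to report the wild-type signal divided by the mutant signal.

Normalizing to the mutant is customary, but it cancels anything both fragments do. In PC12 cells, overexpressed dead βPIX DH also raises active Cdc42, likely by lifting myosin II's inhibition of endogenous exchange factors. That isn't established in zebrafish, and labs report differing results, so check your embryos. Inject siblings with Venus alone, collect everything at one stage, and compare active/total Cdc42. Also compare myosin bound per endogenous βPIX, for instance by immunoprecipitation with an antibody targeting somewhere outside DH. Go with three groups, and make Venus your denominator.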